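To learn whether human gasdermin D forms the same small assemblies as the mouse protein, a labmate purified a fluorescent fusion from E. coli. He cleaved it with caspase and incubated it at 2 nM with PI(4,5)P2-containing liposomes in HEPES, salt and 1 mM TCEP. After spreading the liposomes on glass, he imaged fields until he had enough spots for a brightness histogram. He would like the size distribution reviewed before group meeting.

The most useful change is to repeat this with and without TCEP and count spots per area. With nanomolar mouse protein, 1 mM TCEP, DTT or 2-mercaptoethanol markedly lowers membrane binding. Imaging until a histogram fills up hides that loss. Findings differ between laboratories, and human protein may behave differently, so his own comparison should decide the buffer.

1. He should prepare neutral HEPES-buffered saline without reductant. Carryover is each stock's reductant concentration divided by its dilution factor, summed over gasdermin and caspase. A 10 mM stock diluted 200-fold still contributes 50 µM. No safe dose is established, so he should exchange buffers or titrate whatever is unavoidable.

2. He should find out whether the cysteines are already S-acylated, as they can be in bacterially expressed mouse protein. This means blocking free thiols with N-ethylmaleimide, cleaving thioesters with hydroxylamine, capturing the exposed thiols and immunoblotting. The controls are a sample without hydroxylamine and C191A, the human counterpart of mouse C192A. Identifying the fatty acid would require mass spectrometry.

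3. He should incubate 2 nM cleaved protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, then form bilayers. Crowded samples should be diluted only after incubation, because concentration affects size.

4. He should compare dilution-corrected densities, running uncleaved protein and the 1 mM TCEP sample alongside. If the human protein follows the mouse, both will give fewer spots. Failed assembly need not appear as extra monomers, because uninserted protein can wash off.

5. Only then should he fit brightness with Gaussians at integer multiples of the single-fluorophore value, correcting for dark tags. Mouse protein gives mainly dimers and trimers at 2 nM and larger assemblies at 20 nM.

Any claim that these assemblies make working pores will also need a leakage assay.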